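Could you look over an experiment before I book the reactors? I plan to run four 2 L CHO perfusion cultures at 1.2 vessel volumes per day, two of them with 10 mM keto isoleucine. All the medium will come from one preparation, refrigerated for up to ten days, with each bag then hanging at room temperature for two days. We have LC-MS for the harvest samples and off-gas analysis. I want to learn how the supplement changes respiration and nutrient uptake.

Measure riboflavin in each finished medium before you inoculate. A common preparation does not guarantee a common vitamin supply, because keto isoleucine at your dose may remove roughly two thirds of the riboflavin before it meets a cell. Riboflavin supplies respiratory cofactors, so a shortage could look like the very effect you are seeking. That size is a rough guide from thin evidence, and the rate and biological consequences are unknown.

1. Assay both media with labeled riboflavin as an internal standard, so that ion suppression cannot imitate a loss. Record pH, osmolality and keto acid concentration too.
2. Take cell-free samples of each through ten days of refrigeration, two days of hanging and your reactor conditions. Sample along the way and set hold times from the results.
3. If the loss exceeds assay variability, exclude light and try adding the keto acid just before use or through a separate line. You could instead restore the riboflavin or add a control with equally low riboflavin. These remedies are unproven, so assay whichever you choose.
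4. At steady state, calculate q = D × (Cin − Cout)/Xv. Here D is 1.2 per day, Xv is viable cell density, and Cin and Cout are that reactor's own measured inlet and outlet concentrations. Subtract any chemical loss in the vessel, expressed per cell. Using the control's inlet for a depleted feed would inflate uptake.
5. If respiration or growth changes, see whether the change persists with riboflavin restored before you attribute it to keto isoleucine.

Other nutrients are less worrying. You may see thiamine adducts at 37 °C, but thiamine itself should stay essentially unchanged. Free cysteine may read low because it forms thiazolidines, which probably remain available to the cells. If riboflavin matches between the media throughout use, run the comparison as you planned.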